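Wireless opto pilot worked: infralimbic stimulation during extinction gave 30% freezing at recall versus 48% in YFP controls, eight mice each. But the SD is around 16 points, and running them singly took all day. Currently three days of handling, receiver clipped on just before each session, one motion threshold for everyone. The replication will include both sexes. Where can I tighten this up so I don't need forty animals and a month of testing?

Your best savings are in reducing measurement noise and running mice in parallel. The pilot effect is about 1.1 SD, which needs roughly 14 per group for 80% power. Getting the SD to 12 would bring that to eight or nine, but pilots tend to overestimate effects, so I'd plan on 28 mice, seven of each sex per group. Analyze with sex as a factor, accepting that you won't have power for a modest sex difference in the effect.

I'd first change the receiver routine, since clipping it on immediately beforehand adds restraint stress to every session. Handle for five to seven days, with a dummy receiver for 15 to 20 minutes on the last three. On experimental days, attach it 20 to 30 minutes early, battery permitting, including at recall.

Next, check posture. A burdened mouse may rest the receiver on the floor or wall, nose down or head tilted, which neither you nor the software can reliably tell from freezing. Yours may be light enough, but film a few habituated, unconditioned mice from the side with and without it, including your smallest females. If it causes propping or extra immobility, use a lighter receiver or a supported patch cord.

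If posture is normal, hand score a subset of pilot videos blind and compare them with the software. One threshold is fine if it agrees across animals, but body size, lighting and receiver wobble can bias it. If it doesn't, calibrate by a fixed rule, blind to group, with a one second minimum bout. Rescoring the pilot will show how much spread this removes before you condition another mouse. Score darting too, as it is more common in females and can masquerade as low fear.

Some of the remaining spread is probably how well each mouse conditioned. Prespecify freezing before any stimulation as a covariate, since a correlation of 0.5 with recall removes about a quarter of the variance. Average recall over four or five tones, and set expression and placement exclusions in advance.

For throughput, four sound-isolated chambers turn 28 mice into seven or eight runs, provided the receivers trigger without cross-talk. With only one chamber, get a second receiver so the next mouse settles while one runs, and test two balanced cohorts in consecutive weeks. Either way, clean thoroughly between sexes and keep each mouse's testing time consistent.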